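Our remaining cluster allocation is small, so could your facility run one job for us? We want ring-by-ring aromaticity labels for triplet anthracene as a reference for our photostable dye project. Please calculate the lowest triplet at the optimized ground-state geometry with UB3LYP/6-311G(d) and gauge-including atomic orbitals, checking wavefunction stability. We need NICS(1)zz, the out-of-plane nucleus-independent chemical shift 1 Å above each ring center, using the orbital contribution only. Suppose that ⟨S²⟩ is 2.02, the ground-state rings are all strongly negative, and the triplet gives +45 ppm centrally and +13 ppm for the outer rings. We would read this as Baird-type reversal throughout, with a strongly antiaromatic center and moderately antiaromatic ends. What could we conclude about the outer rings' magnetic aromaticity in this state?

The job is modest, and a stable solution with ⟨S²⟩ of 2.02 would dispose of serious spin contamination. Your geometry makes it a result for the vertical triplet, which is a legitimate reference.

NICS registers the field induced by all the molecule's currents at one point, so could the central ring alone produce the outer +13 ppm? The outer probe lies about 2.4 Å sideways, in that ring's return field. A simple loop estimate gives roughly −2 ppm there, which has the wrong sign. The σ framework should contribute only a few ppm at this height. The calculation would therefore probably contain real paratropic current around the ends, although it could belong to a perimeter circuit, with no independently antiaromatic outer ring.

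The harder question is whether that current belongs to the molecule or to the functional. The shift is a balance of opposing diatropic and paratropic responses. The paratropic part grows as the relevant orbital gaps shrink, and in a triplet these gaps are small and sensitive to exchange and correlation. Stability and spin purity test neither, and sensible ground-state values do not calibrate them.

Your outer rings would have moved by perhaps 40 ppm from the ground state, so overestimating that change by a third would account for their entire positive value. I cannot exclude an error of that size. It would leave the center antiaromatic, but the ends could be nonaromatic or, with a somewhat larger error, weakly aromatic.

You could thus conclude that the outer rings probably lose much of their ground-state aromaticity, but not yet that they reverse. I would run your job with one addition, a CASSCF(14,14) π-space shielding calculation at the same geometry. It has its own errors, but does not depend on a functional. Leave the ends unassigned unless both methods give clearly positive values.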